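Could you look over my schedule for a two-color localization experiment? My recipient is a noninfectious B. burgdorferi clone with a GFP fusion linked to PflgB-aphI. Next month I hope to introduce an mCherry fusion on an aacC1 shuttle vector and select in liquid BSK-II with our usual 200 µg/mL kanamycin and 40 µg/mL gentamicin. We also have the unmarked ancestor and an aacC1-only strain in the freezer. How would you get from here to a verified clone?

Plan on at least 80 µg/mL gentamicin, and confirm that dose on your GFP clone before you electroporate. PflgB-aphI can lift the gentamicin minimum inhibitory concentration (MIC) from about 20 to about 80 µg/mL. Your recipient could therefore grow in the proposed medium without taking up any DNA.

1. Thaw all three strains. The GFP clone sets the lowest usable dose, the ancestor shows that the drug works, and the aacC1 strain shows how high you can go.
2. Lay out duplicate wells for final gentamicin concentrations of 10, 20, 40, 80, 160, 320, and 640 µg/mL, plus drug-free wells. Each gets 100 µL of double-strength drug, or plain medium, and 100 µL of culture at 20,000 cells/mL.
3. Incubate at 34°C in 5% CO2 for at least four days. Examine five or more dark-field views per well, and score even one motile spirochete as growth.
4. Return the plate for several more days. Growth turns the medium orange or yellow, and the MIC is the lowest concentration that remains red with no motile cells.
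5. Pick a dose at or above your clone's MIC and well below that of the aacC1 strain, which should tolerate several hundred µg/mL. If your clone's MIC is 80, I would use 160, because a real selection has more cells and runs longer. That doubling is a judgment and has not been validated.
6. Transform and select at your chosen dose, leaving kanamycin at 200 µg/mL. Carry a no-DNA culture at the same density to the very end. If it grows, growth in the other cultures proves nothing about uptake.
7. Confirm the mCherry construct in your clones by PCR.

These approximate MICs rest on limited evidence from liquid culture, so trust your own titration, and repeat it if you change background or cassette or move to semisolid medium.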